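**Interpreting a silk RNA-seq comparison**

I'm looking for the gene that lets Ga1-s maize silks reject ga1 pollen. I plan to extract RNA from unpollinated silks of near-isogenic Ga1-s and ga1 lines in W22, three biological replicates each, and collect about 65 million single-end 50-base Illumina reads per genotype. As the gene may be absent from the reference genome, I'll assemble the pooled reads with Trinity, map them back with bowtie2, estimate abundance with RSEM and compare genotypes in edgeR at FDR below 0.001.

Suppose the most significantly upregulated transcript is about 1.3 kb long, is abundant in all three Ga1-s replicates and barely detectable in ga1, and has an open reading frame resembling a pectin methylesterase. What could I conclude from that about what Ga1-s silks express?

What I'd really be measuring is the number of 50-base reads that match an assembled sequence, so I first wonder whether Trinity could have stitched that sequence together from different genes. Maize has many pectin methylesterases, and short reads can bridge close relatives. But assembly cannot invent the reads or their distribution between genotypes. If both lines expressed the same genes equally, even a chimera would normally collect reads from both. To mislead me about the gene family, an unrelated Ga1-s-specific fragment would have to be joined to a pectin methylesterase sequence. I'd then expect ga1 reads over the shared part or a sharp step in coverage, and probably a broken reading frame. A coherent reading frame in a plausibly sized transcript that is nearly absent from ga1 makes that unlikely. Blending of nearly identical copies remains possible, but would only alter the exact sequence.

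Could ga1 express an allele too divergent to map? Because I'm assembling pooled reads, an abundant divergent allele should form its own contig, with the opposite expression pattern. Ordinary allelic variation would hardly erase mapping along 1.3 kb.

I also consider stray pollen, which is rich in pectin methylesterase transcripts. It would have to contribute substantial RNA to all three unpollinated Ga1-s samples, and would bring other abundant pollen transcripts with it. A few stray grains would not do that.

So I would conclude that Ga1-s silks, before pollination, abundantly express a putative pectin methylesterase gene whose transcript is nearly absent from ga1 silks. That makes it a strong candidate, since pectin esterification governs pollen tube wall mechanics. The counts don't tell me whether the gene is missing or silent in ga1, or whether it causes rejection, as it could be a linked passenger or downstream target. I'd next sequence the full-length RT-PCR product, map it relative to Ga1, and test whether disrupting it lets ga1 pollen through.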